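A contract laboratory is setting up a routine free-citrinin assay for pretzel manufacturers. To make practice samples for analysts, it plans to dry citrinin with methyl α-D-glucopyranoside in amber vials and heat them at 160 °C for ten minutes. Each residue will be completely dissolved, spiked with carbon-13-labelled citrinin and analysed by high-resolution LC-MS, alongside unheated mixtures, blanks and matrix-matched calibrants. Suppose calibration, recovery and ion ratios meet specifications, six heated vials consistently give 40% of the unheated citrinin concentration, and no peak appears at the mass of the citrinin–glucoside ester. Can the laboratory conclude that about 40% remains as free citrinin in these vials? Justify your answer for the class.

The instrument measures ions of citrinin's exact mass at citrinin's retention time, relative to the labelled standard. I need to decide whether anything besides free citrinin in the residue could plausibly supply that signal, or make it falsely low.

Ion suppression would affect the coeluting carbon-13 standard equally, and the calibrants are matrix matched. The residue is completely dissolved, so nothing is left unextracted. Amber glass limits photolysis, the blanks address carryover, and the unheated mixtures account for losses in common handling.

Bound citrinin is the more interesting possibility. A glucoside ester could fragment in the ion source, yielding citrinin ions while leaving no peak at its own mass, so the missing peak does not prove that no ester formed. However, that fragmentation happens after chromatography. Replacing the carboxylic acid with a sugar ester changes polarity and ionization substantially, so those fragments should appear at a different retention time and fall outside the integrated peak. Inflating the result would require both coincidental coelution and essentially complete fragmentation, and nothing here suggests either. An ester could instead hydrolyse before injection, but I would not expect appreciable cleavage during ordinary dissolution with no alkaline or enzymatic step.

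Heating also produces decarboxylated, ring-opened and dimeric products. These generally differ in mass and retention, and the acceptable ion ratios argue further against a hidden interferent. Such products also explain how 60% could disappear without any detectable ester. I do not need to identify them to quantify the parent that survives, and agreement among six vials shows that the loss is repeatable.

I see no material risk in the stated conclusion. The laboratory can report that about 40% remains as free citrinin in these vials, relative to the unheated mixtures, and go ahead with the practice samples as planned.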